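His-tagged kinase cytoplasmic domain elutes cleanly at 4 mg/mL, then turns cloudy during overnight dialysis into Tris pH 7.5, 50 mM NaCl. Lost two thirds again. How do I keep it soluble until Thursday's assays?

The drop to 50 mM NaCl is the likeliest cause, since kinase cytoplasmic domains often aggregate at low ionic strength. I would move the next prep into 25 to 50 mM Tris pH 8.0, 300 mM NaCl or KCl, 10% glycerol and 1 mM DTT or 0.5 mM TCEP. Dilute it to 1 to 2 mg/mL straight after elution, and use a desalting column, which removes the imidazole in minutes.

Leached nickel is the next suspect, because it can bridge His tags as the imidazole disappears. Add 1 mM EDTA to the eluate before any DTT, and let the desalting step remove it. Also check the predicted pI of the tagged construct and keep the buffer about a pH unit away from it.

To tell these apart, exchange small samples into 50, 150 and 300 mM salt, each with and without EDTA. Leave them cold for a few hours or overnight, spin for 10 minutes at top speed and measure the protein in the supernatant. If everything clouds, try 500 mM salt with 50 mM each of arginine and glutamate. You can also keep it in elution buffer and desalt just before use. Longer term, an MBP fusion or different domain boundaries may help.

For Thursday, snap-freeze single-use aliquots on the day you purify and store them at minus 80°C. Thaw one beforehand to check that it still autophosphorylates, and keep a little on ice as a backup. The soluble third of your current prep may well be enough, so spin it, add salt and glycerol now, and test it too. The pellet is not worth rescuing.

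High storage salt need not spoil the assay, because a tenfold dilution brings 300 mM down to 30 mM, and you typically need only 2 to 5 µM kinase. Make the reaction up to 100 to 150 mM KCl with 5 to 10 mM magnesium chloride, and spin and remeasure each aliquot before use.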